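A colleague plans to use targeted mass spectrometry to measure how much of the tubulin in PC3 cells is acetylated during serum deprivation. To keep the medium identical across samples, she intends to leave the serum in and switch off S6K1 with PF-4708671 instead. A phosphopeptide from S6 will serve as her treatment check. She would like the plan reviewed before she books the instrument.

Her check could pass while acetylation moves the wrong way. In unstressed PC3 cells, this drug decreases tubulin acetylation and increases S6K1 phosphorylation at Thr389. Sulforaphane stress in mouse fibroblasts reverses both directions, yet S6 phosphorylation drops in each case. She cannot assume that the inhibitor imitates starvation or leaves S6K1's non-catalytic roles untouched. Substituting it requires a parallel run against serum deprivation, with matched controls, and diverging acetylation despite shared S6 suppression would disqualify it. She should try actual serum withdrawal for her first booking.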